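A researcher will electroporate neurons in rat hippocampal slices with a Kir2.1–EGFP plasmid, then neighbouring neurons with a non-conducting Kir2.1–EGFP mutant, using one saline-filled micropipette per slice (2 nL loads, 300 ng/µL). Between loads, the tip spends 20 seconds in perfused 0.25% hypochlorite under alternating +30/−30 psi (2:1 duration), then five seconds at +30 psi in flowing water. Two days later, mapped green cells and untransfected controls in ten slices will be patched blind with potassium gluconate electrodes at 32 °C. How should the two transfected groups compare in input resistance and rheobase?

Neurons expressing functional Kir2.1 should have lower input resistance and higher rheobase than mutant-expressing neurons, which should lie near the untransfected controls. Kir2.1 adds potassium conductance around rest, hyperpolarising the cell and reducing the voltage change per unit current, so more current is needed to reach threshold. The mutant adds no conductance.

Carryover of functional plasmid into the second load could narrow the difference only if a substantial amount stayed intact. Hypochlorite rapidly damages DNA, pressure cycling repeatedly flushes the tiny loaded region, and the final expulsion clears the tip. Any surviving trace would be overwhelmed by mutant plasmid at 300 ng/µL, so the groups should remain clearly distinct.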